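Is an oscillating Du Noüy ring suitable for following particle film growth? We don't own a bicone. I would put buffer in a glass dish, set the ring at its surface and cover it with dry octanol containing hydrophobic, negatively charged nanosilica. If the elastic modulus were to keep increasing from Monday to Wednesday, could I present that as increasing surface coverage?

A shear probe cannot distinguish adsorbed particles from particles piled against the interface. Your silica settles from initially dry octanol over buffer, which confounds long bicone runs and applies equally to your ring. Set up identical glass dishes at your oil depth, with the dispersion dry, water-saturated and dry over buffer. Monitor suspended concentration, haze and sediment until Wednesday to find when settling begins, and take your ring readings before then. Claim a growing film only if an independent test, such as drop tension against a blank, supports adsorption, and leave later points off the coverage plot.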